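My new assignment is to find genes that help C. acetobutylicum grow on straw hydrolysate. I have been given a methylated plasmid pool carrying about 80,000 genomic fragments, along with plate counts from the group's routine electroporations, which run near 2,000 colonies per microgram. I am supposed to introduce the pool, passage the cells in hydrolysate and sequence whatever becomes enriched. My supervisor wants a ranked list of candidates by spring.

The ranking can only include fragments that get into cells. At our present efficiency, 10 µg gives 20,000 transformants, so most of the pool would be missing before selection began. Tenfold coverage takes 800,000.

I therefore need to fix the cell preparation first, chiefly by harvesting at OD600 0.2–0.25 instead of the customary 0.8–1.0. To offset the thin culture, I'll grow about five times as much, 320 mL. It gets two ice-cold anaerobic sucrose-phosphate washes, resuspension in 1.6 mL and DMSO to 10%, in which the cells are said to survive freezing. Each pulse takes 590 µL of cells and at least 10 µg of DNA, followed by at least four hours of recovery.

This could move us from thousands to millions per microgram, but support is thin and other groups have had uneven success. I'll pilot it with empty vector, dividing colonies by the product of micrograms and fraction plated. Because cells can divide while recovering, counts may overstate diversity, so I'll also sequence the transformed pool before it meets any hydrolysate.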